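An ingredient included only to support an experiment can change its outcome, because minor chemical effects add up when it greatly outnumbers the reactants.

In mildly acidic broth, concentrated phosphate buffer can leave a bacterium unharmed by itself, yet make an organic acid far more inhibitory, possibly by raising ionic strength. The acid then gets all the blame.

Likewise, a detergent that keeps a membrane protein dissolved can remove one of the protein's contacts with its heme iron, perhaps by separating subunits. The spectrum then reveals too few contacts. In both cases, a result credited to the subject depends on its surroundings.

Exercise

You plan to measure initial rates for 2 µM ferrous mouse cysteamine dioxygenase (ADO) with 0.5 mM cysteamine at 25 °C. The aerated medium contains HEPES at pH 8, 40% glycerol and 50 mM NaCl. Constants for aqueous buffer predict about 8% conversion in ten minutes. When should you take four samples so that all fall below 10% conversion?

Solution

Glycerol corresponds to the phosphate and the detergent, and turnover to the growth and the spectrum. The analogy warns that the constants may not transfer, but cannot give the direction. As it happens, this enzyme accelerates. By ten minutes roughly a third of the substrate would be gone, and a line fitted through your samples would underestimate the initial rate.

Concentrated glycerol specifically activates mouse ADO, probably by favouring cysteamine binding through both sulfur and nitrogen. Sucrose, PEG-200 and albumin inhibit instead. The gain in kcat/KM reaches about sevenfold at 55%. For 40%, use kcat = 1.06 s⁻¹ and KM = 2.9 mM in v = kcat[E][S]/(KM + [S]). This gives 0.31 µM/s, so 10% conversion takes under three minutes.

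Sample at 30, 60, 90 and 120 seconds. Keep every replicate at 40% glycerol, including any from the enzyme stock, and calibrate the hypotaurine measurement at matching glycerol content.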